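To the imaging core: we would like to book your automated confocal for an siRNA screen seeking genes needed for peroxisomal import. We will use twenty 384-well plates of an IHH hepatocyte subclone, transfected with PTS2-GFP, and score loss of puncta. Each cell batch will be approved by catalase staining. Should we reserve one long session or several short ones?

Please hold off booking, because your batch test and your readout examine different pathways. Cells can pass a test of one while entirely lacking the other.

Catalase reports import by the PTS1 signal. Your reporter needs the PTS2 receptor, PEX7, which the IHH line lacks, and a subclone should be assumed to inherit that defect. Expect diffuse GFP even in control wells, leaving no puncta to lose and twenty uninterpretable plates.

Reserve one pilot plate instead. Include your subclone and HepG2, each with PTS2-GFP, plus wells stained for catalase and thiolase. In further subclone wells, co-transfect the reporter with either PEX7 or its co-receptor PEX5L, and bring us the plate three days later. If the defect is inherited, only PEX7 should restore puncta. In that case, move the screen to HepG2, and we will schedule sessions from the pilot's imaging time.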